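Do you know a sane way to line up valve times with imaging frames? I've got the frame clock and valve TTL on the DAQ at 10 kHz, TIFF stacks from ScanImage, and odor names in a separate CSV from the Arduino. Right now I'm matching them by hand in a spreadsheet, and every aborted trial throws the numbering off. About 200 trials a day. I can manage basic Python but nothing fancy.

Use the DAQ as your master clock and have one short script build a trial table, with a row per valve opening.

- Find rising edges on both channels with `np.flatnonzero(np.diff((x > 1.5).astype(int)) == 1) + 1`, calling the results `frames` and `valves`.
- Get each onset frame with `np.searchsorted(frames, valves, side="right") - 1`. This counts from zero, whereas Fiji counts from one.
- If you save one TIFF per trial, split the frame edges wherever the gap exceeds about three frame periods. Pair those blocks with the TIFFs in order, and count frames within each block.
- Make the script stop if a block's frame count differs from its TIFF's pages divided by saved channels. An abort can leave one extra edge.
- Attach odor names before discarding anything, and flag short blocks or missing valve pulses as aborted. If the CSV has timestamps, subtract the clock offset and use `pandas.merge_asof` with `direction="nearest"` and a tolerance well below your trial spacing. Arduino clocks drift, so update the offset through the session. Without timestamps, keep a short manual skip list.

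The permanent fix is to have the Arduino number every attempt, log it even when aborted, and send that number as pulses to a spare DAQ line. Test the script on a day you've already matched by hand.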